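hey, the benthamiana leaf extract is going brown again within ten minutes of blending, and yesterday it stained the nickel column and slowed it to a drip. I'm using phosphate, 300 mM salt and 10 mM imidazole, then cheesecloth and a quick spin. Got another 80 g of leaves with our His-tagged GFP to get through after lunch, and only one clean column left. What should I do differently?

The browning is almost certainly oxidising phenolics, while fine debris that gets through your quick spin is blocking the column. Tackle both before loading:

- Blend briefly in about 240 mL of ice-cold buffer with 10 mM fresh sodium ascorbate and 5 mM sodium metabisulfite to suppress oxidation. Adjust to pH 8 after adding them, and avoid EDTA and DTT, which can damage nickel resin.
- Include about 2% w/v insoluble PVPP to bind phenolics. Start it soaking in the buffer over lunch.
- After the cheesecloth, spin at 15,000 to 20,000 g for 30 minutes at 4 °C, repeating if cloudy.
- Bring the supernatant back to pH 7.5 to 8, since leaf sap acidifies it, then filter through 0.45 µm, ideally with a glass fibre prefilter. Load promptly.

Try 5 g first. If it browns within 20 minutes, double the metabisulfite. If it keeps its colour but blocks the filter, spin it longer. If you have neither antioxidant, 5 mM mercaptoethanol helps and most nickel resins tolerate it.

If you have loose resin, batch bind for 30 to 60 minutes in the cold and wash by gentle spinning, which avoids clogging altogether. Should the trial still look bad, freeze the remaining leaves at −80 °C and save your column until the extract filters easily.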